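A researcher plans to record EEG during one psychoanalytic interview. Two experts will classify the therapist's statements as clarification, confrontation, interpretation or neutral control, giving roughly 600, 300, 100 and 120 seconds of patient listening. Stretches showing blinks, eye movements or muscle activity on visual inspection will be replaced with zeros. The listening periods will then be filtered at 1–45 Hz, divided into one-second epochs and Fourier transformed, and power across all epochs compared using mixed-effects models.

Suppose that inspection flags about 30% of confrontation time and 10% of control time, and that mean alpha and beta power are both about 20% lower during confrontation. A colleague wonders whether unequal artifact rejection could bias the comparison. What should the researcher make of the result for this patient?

My first thought is that losing different amounts of data needn't bias a mean. If contaminated epochs were dropped, I would mainly lose precision, provided the remaining stretches were representative. But here the flagged stretches are replaced with zeros, and power is then averaged across all epochs. The zeros stay in the denominator and count as time when the brain produced no signal.

How large is that effect? Mean power will scale roughly with the fraction of signal retained. With identical underlying activity, confrontation would keep about 70% of its power and control about 90%. The ratio is 0.70/0.90, or about 0.78, so I expect an apparent drop of roughly 22% in both alpha and beta from the processing alone. That is essentially the whole reported effect, and the equal fall in both bands fits. Filtering won't restore the missing signal, and a mixed-effects model will treat the empty epochs as real observations.

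I also wonder about the sharp edges where the zeros begin and end. These spread some power across frequencies, so the scaling won't be exact, but they are unlikely to offset the loss unless the cuts are very numerous or the voltage steps large. Dividing the observed 0.80 by 0.78 leaves about 1.03, which gives me no hint of a real reduction.

So I would not read this as alpha or beta suppression during confrontation in this patient. The colleague is right, and the likeliest explanation is zero filling, with little or no underlying difference. The researcher should return to the original recording, filter it continuously, discard every epoch overlapping a flagged stretch, and compare only clean epochs. That leaves at most about 210 seconds of confrontation and 108 of control. The higher artifact rate during confrontation can be reported separately as a behavioural observation.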